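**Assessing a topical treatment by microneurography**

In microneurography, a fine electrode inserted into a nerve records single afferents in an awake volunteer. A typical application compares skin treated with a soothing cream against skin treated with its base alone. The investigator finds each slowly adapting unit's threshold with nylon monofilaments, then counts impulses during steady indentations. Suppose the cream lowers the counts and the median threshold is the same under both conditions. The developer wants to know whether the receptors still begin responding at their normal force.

Monofilaments cannot settle this question, in a volunteer any more than in isolated skin. They reveal only that threshold lies somewhere between the last ineffective force and the first effective one. With filaments of 1.6 and 4 mN, a unit whose threshold doubles from 1.8 to 3.6 mN is scored as 4 both times. Impulse counts are much more finely graded, so a simple loss of sensitivity can look like an effect confined to strong stimuli.

The remedy is to raise force continuously and note its value when the first impulse occurs.

1. Support the limb and mount a probe with force feedback over the unit's most sensitive point.
2. Choose a ramp in preliminary sessions. A rise from 0 to 100 mN in 10 seconds is a starting point, but sensitive units that fire immediately need a slower rise and a smaller range. Hold the final rate and tip constant across conditions.
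3. Read threshold from the force trace at the first evoked impulse. For a linear rise from zero, it approximately equals rate × (latency − conduction delay). Enter unresponsive units as lying beyond the top force.
4. Obtain suprathreshold responses from separate 10-second indentations at graded, comfortable forces.
5. For each afferent class, calculate the threshold difference or ratio and its confidence interval. Normal threshold is supported only when that interval excludes a change of practical importance.

Two checks help with interpretation. Raised thresholds should reduce the share of units recruited by the gentlest indentations. In addition, response curves redrawn against force minus individual threshold should come together if threshold explains the missing impulses. A slope that stays lower suggests reduced gain.

Analyze filament and ramp readings separately, as they involve different contact areas and loading speeds. The case for the ramp's superior sensitivity is indirect, and testing units both ways lets a laboratory assess it. Slow ramps may be unsuitable for velocity-dependent, rapidly adapting units. What the volunteer reports feeling from a filament is a separate measurement from the threshold of any one afferent.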